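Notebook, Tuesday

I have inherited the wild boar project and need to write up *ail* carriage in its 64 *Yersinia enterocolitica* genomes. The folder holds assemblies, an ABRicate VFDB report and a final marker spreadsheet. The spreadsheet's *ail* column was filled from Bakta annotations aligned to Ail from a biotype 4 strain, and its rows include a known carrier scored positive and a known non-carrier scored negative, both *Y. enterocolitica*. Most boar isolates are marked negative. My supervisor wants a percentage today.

What do these negatives rest on? I would hesitate if they came from the VFDB report. At 80% identity and 60% coverage, that search can lose every *ail* carrier in this species while other virulence genes show up normally, apparently because its reference is another species' version. I would then need to test a same-species carrier and annotate before claiming absence.

But this column already comes from annotation, compared against the right species' protein. The alignment deals with lookalikes such as OmpX, and both controls were called correctly. The VFDB reference played no part in these calls, so I have nothing to redo.

I will use the spreadsheet as it stands. I will leave out the two control rows, count the positives, divide by 64 and multiply by 100. The methods sentence will give the Bakta and database versions, reference accession, alignment cutoffs and control results. I will describe the remaining isolates as *ail*-negative, without assigning them a biotype or calling them harmless. The percentage can go out this afternoon.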